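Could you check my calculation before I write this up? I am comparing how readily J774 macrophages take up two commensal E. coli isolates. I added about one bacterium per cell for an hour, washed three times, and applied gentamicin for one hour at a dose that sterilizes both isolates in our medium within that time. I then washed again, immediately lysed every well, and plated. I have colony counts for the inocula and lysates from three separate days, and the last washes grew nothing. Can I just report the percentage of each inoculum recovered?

Yes, the standard calculation suits this experiment.

Genticamin becomes a concern when it stays on the cells for hours after the initial kill, as it often does in survival time courses. Macrophages gradually take it in by pinocytosis, and it can then lower intracellular counts, especially those of the more sensitive isolate. You lysed every well straight after a one-hour treatment, so there was no such extended incubation. Your clean washes also support the conclusion that the outside bacteria were removed.

Go ahead as follows.

1. Convert colonies to colony-forming units (CFU) per well, allowing for dilution, plated volume, and total lysate volume.
2. Calculate percentage uptake as 100 × lysate CFU / inoculum CFU, using each isolate's own inoculum from that day.
3. Average the replicate wells within each day.
4. Compare the isolates with the three days as your independent replicates, paired by day, and show the individual values.

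Describe the result as viable bacteria internalized, and state the infection and treatment times. You do not need to repeat anything.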